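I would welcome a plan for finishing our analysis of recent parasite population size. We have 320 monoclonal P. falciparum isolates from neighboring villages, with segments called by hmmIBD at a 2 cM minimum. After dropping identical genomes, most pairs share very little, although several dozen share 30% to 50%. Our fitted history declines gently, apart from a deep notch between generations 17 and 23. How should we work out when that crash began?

Those pairs sharing 30% to 50% look like siblings. Segments from an ancestor fewer than 1.5 generations ago can contribute to an IBDNe notch just where yours sits, however good the caller. Establish whether you have a crash before dating it.

Start with a crash-free simulation matched to your sample count, recombination rate and SNP density. Use its genealogies to flag true segments below that age, and flag any called segment overlapping one in the same pair. Fit the true and called sets with and without the flagged segments. If relatives are responsible, the notch should shrink substantially in both. Other groups' results are mixed, so this check matters for your population.

You cannot age your real segments. Instead, drop one member of each pair sharing more than, say, 50%, 35% and 25% of the map, refitting each time. Calibrate this unproven substitute in the simulation, since removing too many genomes can push recent estimates upward.

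Stay at 2 cM, because raising the minimum keeps sibling segments and degrades older estimates. Unless outside evidence supports a crash, publish the gentle decline and label the notch a possible effect of relatives.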